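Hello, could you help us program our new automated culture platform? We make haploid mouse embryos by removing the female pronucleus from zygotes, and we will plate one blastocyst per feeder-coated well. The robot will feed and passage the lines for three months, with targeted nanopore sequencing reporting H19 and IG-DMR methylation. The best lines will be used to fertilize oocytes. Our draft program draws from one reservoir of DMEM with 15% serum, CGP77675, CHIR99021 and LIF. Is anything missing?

Your reads will show whatever sperm methylation survives culture, and in that medium it gradually fades despite good early results. Add a second reservoir. Both should contain 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Use your serum medium for outgrowth and the first one or two passages, then have the robot draw only serum-free N2B27 with 2 mM GlutaMAX, keeping the feeders. Do not start on the second reservoir, because those outgrowths fail to passage. This schedule rests on few lines, so confirm both regions early and at three months.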